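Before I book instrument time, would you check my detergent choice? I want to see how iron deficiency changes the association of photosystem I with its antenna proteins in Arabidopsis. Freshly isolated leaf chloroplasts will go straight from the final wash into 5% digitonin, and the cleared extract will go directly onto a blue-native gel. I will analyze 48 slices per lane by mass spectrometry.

Digitonin suits this experiment. It loses protein when Arabidopsis chloroplasts are first cross-linked with DSBU, and increasingly so at higher doses. For large assemblies in that situation, I would suggest about 1 mM DSBU followed by 1% SDS, with sizes given as apparent.

Your samples pass from wash to detergent to gel without meeting a cross-linker, so that concern doesn't apply. SDS would simply pull the antenna proteins off the photosystem. Keep the digitonin, match the detergent-to-protein ratio across samples and book the instrument.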